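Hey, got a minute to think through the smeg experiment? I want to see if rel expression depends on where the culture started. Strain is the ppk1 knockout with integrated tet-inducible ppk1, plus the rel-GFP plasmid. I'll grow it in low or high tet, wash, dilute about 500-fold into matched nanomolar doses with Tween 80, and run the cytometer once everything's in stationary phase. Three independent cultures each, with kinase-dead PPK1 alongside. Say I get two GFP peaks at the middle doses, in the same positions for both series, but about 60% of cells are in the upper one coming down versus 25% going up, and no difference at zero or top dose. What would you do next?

Let's draw the chain: tet, PPK1, polyphosphate, MprAB and SigE, then rel. We have the same two peaks with different occupancy, which is what a switch with memory would give. Before putting that memory in the rel circuit, though, we should ask whether the two series really see the same input.

Could the high-tet cells bring along extra PPK1 or polyphosphate? Regrowth after a 500-fold dilution takes about nine doublings, so even perfectly stable material falls to roughly 0.2% of its starting level per cell. To matter at the end, it would have to start around a hundred times above the level the middle doses sustain, and escape turnover. That's unlikely, and inherited GFP gets diluted just as much. Free tet is cut further by the wash, to roughly 50,000-fold overall if we leave 1% of the medium behind. Agreement at zero dose also argues against gross carryover, though it's less sensitive than the middle doses. Leftovers could hold cells on during the first few divisions, but something would have to maintain that state afterwards.

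Could we be seeing slow switching instead of two indefinitely stable states? Possibly, since one endpoint can't give us a lifetime. That affects how long the memory lasts, but the starting condition has still left a mark after nine generations.

So we'd read 60% versus 25% as history-dependent rel expression, consistent with hysteresis in a bistable switch, provided the kinase-dead strain shows no such gap. Next, we'd sort the upper and lower peaks from one middle dose, regrow each at that dose for a couple of passages, and measure at matched stationary phase to see how quickly they mix. Then we'd test the mechanism by replacing the autoregulated mprAB promoter with a constitutive one of comparable output. If that feedback holds the memory, the upward and downward curves should collapse together.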